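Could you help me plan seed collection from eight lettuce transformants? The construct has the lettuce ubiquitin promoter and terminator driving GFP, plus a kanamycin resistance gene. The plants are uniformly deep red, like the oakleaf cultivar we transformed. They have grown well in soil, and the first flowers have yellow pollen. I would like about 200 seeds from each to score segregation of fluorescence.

Let them self as usual. Deep red lettuce is a fertility concern when the color comes from strong RUBY expression. Those plants may give only 0–50 selfed seeds despite looking healthy, and they need wild-type pollen or a weaker cassette. Your construct contains no RUBY, and the red is the cultivar's own pigment. The promoter alone is not known to reduce fertility.

Bag each plant, collect ripe heads about two weeks after flowering, and keep the lines separate. Normal yields should easily cover 200 seeds. Test fluorescent against nonfluorescent seedlings for the 3:1 ratio expected from one locus.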